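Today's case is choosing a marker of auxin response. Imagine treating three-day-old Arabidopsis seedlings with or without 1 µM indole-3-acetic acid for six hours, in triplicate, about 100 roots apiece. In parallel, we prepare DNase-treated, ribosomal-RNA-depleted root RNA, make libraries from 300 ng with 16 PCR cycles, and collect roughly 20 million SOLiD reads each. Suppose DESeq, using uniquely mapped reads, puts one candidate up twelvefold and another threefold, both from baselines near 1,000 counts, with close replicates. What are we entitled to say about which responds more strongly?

We can say that the first candidate responds more strongly: its fold induction is about four times that of the second in these roots, after six hours with 1 µM auxin.

Baselines near 1,000 counts give us roughly 3% counting noise, and the treated values, about 12,000 and 3,000, are measured more precisely still. With close biological replicates, the gap is far larger than the uncertainty.

We might wonder whether library preparation, 16 PCR cycles or unique mapping favours one transcript over the other. They may well do so, but each fold change compares a gene with itself. If we recover a transcript at half efficiency because of its GC content or mappability, we do so in both treated and control libraries, and the factor cancels. Any error in library-size normalisation affects both genes alike and leaves their order intact. To reverse the ranking, a bias would have to be specific to both gene and treatment, amount to about fourfold, and recur across replicates. Parallel preparation from 300 ng of RNA gives us no reason to expect that, and these counts are a tiny share of 20 million reads.

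We can therefore report log2 fold changes of about 3.6 and 1.6, and choose the twelvefold candidate as the more responsive marker under these conditions.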